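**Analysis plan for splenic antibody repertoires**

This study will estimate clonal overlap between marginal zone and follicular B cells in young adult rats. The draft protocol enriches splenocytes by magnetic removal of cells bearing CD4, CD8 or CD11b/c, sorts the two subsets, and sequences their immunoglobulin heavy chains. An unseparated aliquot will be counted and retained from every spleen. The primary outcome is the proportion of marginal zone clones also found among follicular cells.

Repertoire reads arise only from cells that survive enrichment, so the cocktail determines which clones can be observed. In rats, unlike mice, CD4 is present on most marginal zone B cells and reaches T-cell levels on nearly half. The draft cocktail could therefore eliminate half or more of this subset while leaving follicular cells intact. Overlap would be estimated from a CD4-low remnant, which deeper sequencing cannot correct.

We will therefore substitute anti-TCRαβ for anti-CD4. Each remaining antibody will be screened on unseparated cells and withdrawn if it binds either subset. Marginal zone cells will be sorted as CD45RA-positive and HIS57-bright.

Because selective loss has been predicted from staining but not measured, we will calculate recovery for each subset and animal as absolute cells recovered divided by absolute cells loaded. Overall B-cell purity will not suffice for acceptance. Preparations with marginal zone recovery well below follicular recovery, and any already made with anti-CD4, will be reported separately. Clonal overlap will then be calculated per rat at matched sampling depth.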